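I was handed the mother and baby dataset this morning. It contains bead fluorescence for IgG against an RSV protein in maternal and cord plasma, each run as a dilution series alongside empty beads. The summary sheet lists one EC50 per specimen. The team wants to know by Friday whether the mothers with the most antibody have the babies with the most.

I need the unscaled curves first. Their plateaus could differ by orders of magnitude, and EC50 ignores height, so correlating midpoints could hide a real relationship. If heights vary widely, I will subtract the empty beads and correlate areas under the curves over one shared log-dilution range. Log(antigen signal / empty signal) at 1/100 may serve equally well, since a specimen near its own plateau can still reveal its antibody level. This is untested on our platform, so I will check the rankings against an independent quantitative assay.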